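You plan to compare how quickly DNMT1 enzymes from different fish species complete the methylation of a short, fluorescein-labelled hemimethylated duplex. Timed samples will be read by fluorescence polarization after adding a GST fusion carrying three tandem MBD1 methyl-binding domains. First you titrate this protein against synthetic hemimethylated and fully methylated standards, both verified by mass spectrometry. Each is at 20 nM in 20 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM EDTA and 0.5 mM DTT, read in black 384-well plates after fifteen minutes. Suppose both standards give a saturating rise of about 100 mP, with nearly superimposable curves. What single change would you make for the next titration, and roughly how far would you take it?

Both standards give a saturating rise of about 100 mP, so the protein binds and the optical window is adequate. What I lack is discrimination. Mass spectrometry makes incorrect methylation unlikely, and similar plateaus are unsurprising, because either duplex should tumble slowly once it carries such a large protein.

The overlapping curves could mean that the domains have no preference, but a methyl-binding domain normally contacts the methyl groups on both strands, so I expect some. Three tandem domains, doubled by GST dimerisation, offer considerable avidity, and at 150 mM NaCl their attraction to the phosphate backbone adds further affinity. If both dissociation constants lie well below the 20 nM probe concentration, each curve simply counts DNA molecules, concealing even a large preference.

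Binding to fluorescein seems a less likely explanation than binding to DNA. Fifteen minutes should be enough for association at these concentrations, and with the standards in separate wells, waiting longer would hardly reveal a difference. EDTA is no particular concern, since the methyl-binding fold needs no metal.

I therefore want to weaken binding until the hemimethylated duplex lets go while the fully methylated one holds. Diluting the probe would buy perhaps tenfold before the signal suffered, which might leave both interactions too tight. Competitor DNA would absorb nonspecific binding but could spare recognition of a half-methylated site. Salt should weaken both complexes steeply while preserving the advantage of the extra methyl contacts, although results differ between labs on whether high salt is what reveals the methylation preference. With so many domains cooperating, a small increase will probably achieve little.

I would change only the NaCl, repeating the paired titration in steps from 300 mM up to about 1 M, and expecting useful separation around 500 to 700 mM. I would include protein-free duplex at each level, since salt can shift baseline polarization. I am fairly confident that higher salt will separate the standards, but much less certain exactly where the gap will be widest.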